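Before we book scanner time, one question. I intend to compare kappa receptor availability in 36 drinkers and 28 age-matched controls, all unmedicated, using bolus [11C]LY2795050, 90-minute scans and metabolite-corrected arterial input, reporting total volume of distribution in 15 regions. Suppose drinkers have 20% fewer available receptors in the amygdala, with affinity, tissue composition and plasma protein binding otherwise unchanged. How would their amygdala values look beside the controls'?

Their amygdala values would be lower, by roughly 10 to 14% on average, with some overlap between individuals in the two groups.

The drop is less than 20% because total volume of distribution adds specific binding to free and nonspecifically bound tracer, and only the specific part falls. Suppose, as a rough figure, that 60% of the amygdala signal is specific. A control value of 4.0 would then be 2.4 specific plus 1.6 background. Take a fifth off the 2.4 and the drinkers come out near 3.5, or 12% lower.

Could the background itself differ and imitate or hide that change? It would have to shift by about 30% to match the receptor effect. It depends on tissue composition and plasma protein binding, though, and both are unchanged here. Any difference in tracer metabolism is handled by the arterial input. So the background is the same in both groups and simply dilutes the percentage. I would base the power calculation on a difference of about 12%.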